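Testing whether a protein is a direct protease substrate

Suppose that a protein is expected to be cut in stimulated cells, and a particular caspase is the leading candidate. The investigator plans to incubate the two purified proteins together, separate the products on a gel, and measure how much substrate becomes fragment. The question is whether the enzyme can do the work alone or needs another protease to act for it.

The fraction cleaved depends on the buffer as well as on the proteins. Caspase-8 processes gasdermin E poorly under standard conditions, yet markedly better at pH 6.5. A lone neutral reaction can thus understate direct cleavage while all its controls behave correctly.

For this pair, use pH 6.5 routinely and keep pH 7.4 as the reference. Other pairs may have no preference for acid, but when cleavage is weak and the cells acidify, pH is the first variable to explore. Measure it inside the stimulated cells, since neutral buffer remains appropriate for cells that stay neutral.

Adjust portions of one MES/HEPES reaction buffer to pH 7.4, 7.0 and 6.5 at 37 °C. Conventional starting amounts are 2 µM substrate and 100 nM enzyme, with an enzyme-free partner for every reaction. Resolve samples from 0, 30 and 120 minutes together. At pH 6.5, verify that an inhibitor and a cleavage-site mutation each prevent the product.

By default, withhold the description "weak" or "indirect" until pH 6.5 has been included, and name the pH in the conclusion.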